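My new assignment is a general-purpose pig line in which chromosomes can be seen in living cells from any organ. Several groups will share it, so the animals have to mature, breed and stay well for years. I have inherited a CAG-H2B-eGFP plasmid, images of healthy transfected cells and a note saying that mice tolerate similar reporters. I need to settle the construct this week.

Neither the cells nor the mice tell me how an older pig will fare. Even normal piglets would not settle it, because strong CAG-H2B-eGFP expression can be followed by disabling neurodegeneration at three to five months. Too much fusion protein is the likely explanation, although that is unproven.

I will let beta-actin set the dose. That should cost about half the brightness, leave plenty for imaging and give animals fit to breed.

I need a Cas9 cut in the ACTB 3′ untranslated region that spares the coding sequence, stop codon and native polyadenylation signal. My circular donor will hold an encephalomyocarditis virus internal ribosome entry site followed by porcine H2B-eGFP, flanked by roughly 1 kb arms. It gets no promoter, added polyadenylation signal, drug marker or intact guide site.

Around day four I will sort green fetal fibroblasts, then grow single-cell colonies. Primers outside the arms must confirm both junctions and one wild-type allele. Evenly labeled heterozygotes go to nuclear transfer, with no preference for the brightest. Distribution waits until founders and offspring walk normally well past five months.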